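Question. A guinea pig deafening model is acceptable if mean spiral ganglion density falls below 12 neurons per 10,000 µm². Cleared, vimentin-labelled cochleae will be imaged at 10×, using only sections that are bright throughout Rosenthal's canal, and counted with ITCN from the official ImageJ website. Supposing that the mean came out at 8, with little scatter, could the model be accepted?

Model answer. Poor light penetration could hide neurons, but dim sections are excluded.

The count does depend on software deciding what a cell is, and a permissive detector can add objects that a person would reject. This version of ITCN reportedly runs at a fixed threshold of 0.0. Probably by accepting weak intensity peaks, it gives about 1.6 times the manual count, so estimating actual density calls for the UC Santa Barbara version at 0.1, or multiplication by roughly 0.63.

To change this decision, however, the error would have to make a high density look low. Extra detections do the opposite, and removing them would only take the mean further below 12. The model can be accepted on the counts as they stand.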